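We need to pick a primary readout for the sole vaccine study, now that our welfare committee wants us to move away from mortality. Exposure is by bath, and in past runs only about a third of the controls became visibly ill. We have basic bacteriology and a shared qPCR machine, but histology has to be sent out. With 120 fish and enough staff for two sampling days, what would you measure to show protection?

I'd use the proportion of fish with systemic infection, measured by kidney qPCR, since it captures infected fish that never look ill.

- Use 60 vaccinates and 60 controls across at least three tanks each, sampling half on each day.
- Make the primary day the time signs usually begin, and sample again about a week later for persistence.
- Culture the same kidneys to confirm live bacteria, and record bacterial load and blinded clinical scores as secondary outcomes. Keep fixed tissue in case histology is needed.
- Sample fish euthanised early and count confirmed cases as infected.

Thirty per group can detect roughly 70% versus 30% infection, depending on tank variation. Check stored control samples first if you have any. If only a third are positive, make the primary analysis both days combined.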